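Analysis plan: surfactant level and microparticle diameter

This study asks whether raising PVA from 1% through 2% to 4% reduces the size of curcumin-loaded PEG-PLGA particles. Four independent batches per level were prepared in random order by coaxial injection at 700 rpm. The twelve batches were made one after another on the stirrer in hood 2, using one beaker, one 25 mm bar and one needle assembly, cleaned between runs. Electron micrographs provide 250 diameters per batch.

A size comparison of this kind becomes ambiguous when formulations are made on different stirrers, because models at matching settings can yield diameters roughly a third apart, even with excellent replication. Here a single stirrer, vessel, bar and needle served every batch. Whatever agitation that instrument delivers at 700 rpm applied to all three PVA levels, so the ordinary one-factor analysis is appropriate.

1. We will reduce each batch to its mean diameter, giving twelve independent observations.
2. We will fit log(mean diameter) = PVA level by one-way analysis of variance, and inspect the residuals.
3. We will compare levels using Tukey's procedure and exponentiate the differences to obtain diameter ratios with 95% confidence intervals.
4. We will plot every batch mean, summarize the spread of sizes, and examine the micrographs for roughness, especially at the lowest PVA level.

No instrument term or additional batches are required. Differences supported by this analysis will be reported as effects of PVA concentration, with the equipment and speed listed in the methods.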